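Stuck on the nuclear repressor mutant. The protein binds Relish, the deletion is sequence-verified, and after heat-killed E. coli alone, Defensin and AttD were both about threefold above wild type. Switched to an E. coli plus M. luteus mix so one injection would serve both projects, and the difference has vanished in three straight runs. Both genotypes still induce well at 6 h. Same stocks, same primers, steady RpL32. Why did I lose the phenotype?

My best bet is that adding M. luteus masked a real phenotype. It strongly activates Toll, bringing Dif and Dorsal into play alongside Relish. If your protein restrains only Relish, those factors, possibly as heterodimers with Relish, could drive the same genes beyond its control. Which pathways a gene depends on changes with the stimulus, and with this mix even AttD, usually an Imd target, can depend on both. That may not hold in every lab, so check whether a spätzle mutation reduces each gene's induction by your mix.

The other candidate is dose. A stronger total stimulus could push both genotypes to a ceiling, while mixing equal volumes halves the E. coli and might leave too little signal to reveal the repressor. Check your existing values relative to RpL32: wild type rising to meet the mutant suggests bypass or saturation, whereas the mutant falling could mean weaker Imd input.

Next, inject both genotypes side by side with buffer, the original E. coli dose, M. luteus alone, and the mix with E. coli held at that original dose. Use one heat-killed batch and the same volume, and add Drosomycin to confirm Toll activation. If only E. coli alone gives the difference, return to separate injections, and test the bypass later in a spätzle mutant background, where the phenotype should reappear. If the corrected mix works too, it was dilution.

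Should E. coli alone also fail, make a fresh preparation and try a tenfold dilution series at 3, 6 and 12 hours.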